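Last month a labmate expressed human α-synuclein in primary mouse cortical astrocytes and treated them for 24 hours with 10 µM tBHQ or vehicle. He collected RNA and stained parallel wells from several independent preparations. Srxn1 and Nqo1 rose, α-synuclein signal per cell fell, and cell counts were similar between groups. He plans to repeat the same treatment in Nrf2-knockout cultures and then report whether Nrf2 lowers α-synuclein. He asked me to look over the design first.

tBHQ can mislead when the cells are cortical neurons. They repress the Nrf2 gene and have weak antioxidant defences, and even after trichostatin A restores expression, tBHQ can induce target genes without bringing α-synuclein down. Its own oxidative stress is the suspected, unconfirmed reason. In that setting, one first compares activators for neuronal Jun induction at matched Nrf2 activation.

These cultures are astrocytes. They already express Nrf2, are well defended against oxidants, and do lower α-synuclein in response to 10 µM tBHQ. His choice of drug is sound, and he should continue as planned.

1. He should prepare wild-type and knockout astrocytes side by side, at similar density and with comparable α-synuclein expression, so that handling does not masquerade as a genotype effect.

2. Both genotypes should receive 10 µM tBHQ or the same amount of solvent for 24 hours, exactly as before.

3. He should repeat the Srxn1 and Nqo1 qPCR. Induction in wild-type cells that is largely lost in knockouts confirms that the drug and the cultures are behaving as intended.

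4. He should image all wells with identical settings, quantify α-synuclein per cell blind to treatment, and keep recording cell counts.

5. For each preparation, he should divide the mean treated signal by the mean vehicle signal, then compare those ratios directly between genotypes. The independent preparation is the replicate, however many cells he images.

If the reduction disappears in the knockouts, he can report that tBHQ lowers α-synuclein in cultured astrocytes through Nrf2. If it persists, some other action of the drug is contributing. The write-up should describe a change in the amount of protein after a short treatment, since staining does not measure how quickly it is degraded, and should confine the claim to this cell type. I see no reason to delay the experiment.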